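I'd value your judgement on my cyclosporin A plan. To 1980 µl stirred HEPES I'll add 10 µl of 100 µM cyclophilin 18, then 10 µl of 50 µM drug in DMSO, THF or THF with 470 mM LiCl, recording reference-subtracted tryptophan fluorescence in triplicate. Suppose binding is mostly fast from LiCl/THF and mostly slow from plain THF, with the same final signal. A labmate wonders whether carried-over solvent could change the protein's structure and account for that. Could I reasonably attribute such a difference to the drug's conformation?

I start with what reaches the cuvette: 0.5 µM cyclophilin, 0.25 µM drug, 0.5% solvent and, in one case, 2.35 mM LiCl. Could THF alter the protein? That is very little solvent, and both THF samples deliver the same amount, so it cannot by itself explain their difference. The salt would have to switch binding from mostly slow to mostly fast, which is implausible at about 2 mM. The matching final signals also argue against damaged protein.

Could the slow phase be drug dissolving after injection? At 0.25 µM, cyclosporin is well below its aqueous solubility, and a dilute stock disperses quickly with stirring, so I doubt it.

In the stock, however, lithium is in nearly ten-thousandfold excess over drug. Cyclosporin in plain THF has a cis bond between residues 9 and 10, whereas lithium complexation favours the trans form that cyclophilin binds. Interconversion is slow enough for the drug to retain its starting conformation after mixing.

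So yes, I would attribute the difference to drug conformation. LiCl/THF delivers mostly binding-ready drug, while drug from plain THF must isomerize first, eventually reaching the same complex.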